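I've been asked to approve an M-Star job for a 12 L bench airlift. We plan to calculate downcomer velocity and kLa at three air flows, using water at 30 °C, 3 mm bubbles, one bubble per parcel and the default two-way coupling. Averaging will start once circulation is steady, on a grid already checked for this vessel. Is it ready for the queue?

The tracked elements supply all the motion here, so I need to know whether each passes on the force of everything it represents. Drive goes missing when an element stands for a crowd but pushes for only part of it.

M-Star's default does that by multiplying one bubble's force by the square root of the parcel count. With 50 to a parcel, a pilot airlift loses about half its circulation while kLa looks normal.

But that requires a count above one. Ours is exactly one, and one raised to any power is still one. Each bubble delivers its whole force whatever the third-law coupling exponent may be. I'll submit all three air flows as written.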